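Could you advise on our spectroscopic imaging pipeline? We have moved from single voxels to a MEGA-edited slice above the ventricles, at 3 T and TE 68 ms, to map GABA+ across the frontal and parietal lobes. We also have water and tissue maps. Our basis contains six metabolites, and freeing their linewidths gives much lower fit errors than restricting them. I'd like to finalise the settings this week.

Before freeing the widths, draw each version's mean GABA curve over the averaged data. Your basis lacks macromolecules, so unrestricted GABA can expand over them and a separate 3.2 ppm feature, lowering the error while contaminating your map. Keep the version that stays off 3.2 ppm with a level baseline, and accept leftover peaks.

Then compare how strongly each water-referenced map, before tissue correction, rank-correlates with grey matter fraction, which GABA should follow. I'm extrapolating from single voxels, so check this across participants and distrust a clearly weaker version.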